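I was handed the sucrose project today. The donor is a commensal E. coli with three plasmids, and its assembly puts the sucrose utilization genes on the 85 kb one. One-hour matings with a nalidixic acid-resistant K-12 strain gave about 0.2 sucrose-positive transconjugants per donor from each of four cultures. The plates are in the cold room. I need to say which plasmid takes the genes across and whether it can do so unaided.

Do I need more recipients before I start picking? I would if transfer were around 10^-7 per donor or lower. Selection then can pull out occasional fusions or transpositions, and different recipients, even two recA⁻ laboratory strains, can yield different products. I would divide my colonies among three lineages and re-mate each product from a common host, looking for a jump in frequency.

But I have one transconjugant for every five donors after an hour. Rare rearrangements cannot supply that many. This looks like ordinary conjugation, so I will work with the plates I have.

First, I will confirm that the donor-only and recipient-only controls are blank, then restreak six colonies from each mating and verify that they have the recipient's background.

Second, I will test all 24 by PCR for the sucrose genes and the three replicons. Other plasmids may come along, so I am looking for the replicon that always accompanies the genes.

Third, I will compare plasmid sizes and restriction patterns from a few representatives with the donor's. I expect an unchanged 85 kb molecule. Reports of recipient effects are mixed and the frequency threshold is only a guide, so this digest is my direct check that nothing has rearranged.

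Fourth, I will settle whether it moves unaided. Finding one replicon in a transconjugant cannot tell me that, because a helper could have stayed in the donor. I will take a strain confirmed to contain only the sucrose plasmid and mate it with a differently marked K-12 derivative. Efficient transfer would show that it is self-transmissible. If nothing grows, I will record the detection limit and test the suspected helper in intact and transfer-defective forms.

If the plasmid is unchanged and moves well alone, I will report simple self-transfer, naming the recipient and conditions. I can start restreaking this afternoon.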